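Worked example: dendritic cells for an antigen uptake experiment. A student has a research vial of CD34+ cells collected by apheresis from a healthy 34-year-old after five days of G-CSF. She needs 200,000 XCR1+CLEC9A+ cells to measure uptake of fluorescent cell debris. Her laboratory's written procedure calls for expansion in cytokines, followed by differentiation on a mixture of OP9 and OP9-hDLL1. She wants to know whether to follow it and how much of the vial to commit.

The donor received G-CSF before collection, so these are mobilized progenitors, one of the sources for which the two-stage procedure was developed. Trouble arises when that procedure is applied to non-mobilized adult blood. Those scarce progenitors can fail to expand in cytokines alone and grow poorly on OP9-only stroma, so they are better plated directly on irradiated human marrow mesenchymal stromal cells mixed 3:1 with OP9-hDLL1. Nothing about that problem argues against pre-expanding mobilized cells. The student should follow her usual procedure.

1. Thaw the cells, count the viable ones and confirm CD34 purity, so that later yields have a reliable denominator.
2. Expand a pilot portion without feeders, using the cytokine doses and duration in the written procedure. Record the fold increase, and freeze expanded cells that are not needed immediately.
3. Seed OP9 and OP9-hDLL1 ahead of time at the established ratio. The hDLL1 provides the Notch signal that favors cDC1 differentiation.
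4. Transfer the expanded cells onto the feeders in the prescribed FLT3L-containing medium, and feed them on schedule.
5. Harvest at the usual time and count live human XCR1+CLEC9A+ cells. CD141 is insufficient by itself, because monocytic cells can express it too.
6. Divide that count by the number of original progenitors represented in those wells. Then calculate the input as 200,000 ÷ (gated yield per original progenitor × sorting recovery). If, for illustration, the yield were 10 and the recovery 0.5, she would need 40,000 progenitors.
7. Scale up with additional wells at the same density, and sort before measuring uptake so that other myeloid cells are not mistaken for cDC1s.

Results with these culture systems are mixed across laboratories, so she should let her own pilot confirm growth and phenotype before committing the rest. She has no reason at present to add a new feeder type or abandon the expansion stage.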